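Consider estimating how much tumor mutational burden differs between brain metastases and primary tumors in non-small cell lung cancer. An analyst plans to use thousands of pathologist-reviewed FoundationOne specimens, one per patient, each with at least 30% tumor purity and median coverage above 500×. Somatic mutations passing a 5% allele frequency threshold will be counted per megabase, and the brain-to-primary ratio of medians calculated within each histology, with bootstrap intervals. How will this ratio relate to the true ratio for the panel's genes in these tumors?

Let's start with what the assay was built for: fixed clinical tumor tissue with enough tumor DNA to lift mutations above the calling threshold. Both groups fit that description.

We might worry that brain metastases are purer or better sequenced, and so reveal more mutations. At the 30% purity floor, a clonal heterozygous mutation in a diploid region sits at 15% allele frequency. At 500×, we expect about 75 supporting reads against a threshold of 25. Even one mutant copy in a tetraploid tumor gives about 12%. We would need purity nearer 10% to lose clonal mutations wholesale, so depth and purity have little room to act on them.

Subclonal mutations are more exposed. We detect those present in about a third of tumor cells at 30% purity, versus a sixth at 60%. Purer metastases could therefore gain a few calls. To manufacture a ratio of, say, 1.3, that narrow window would have to add 30% to the count, which is unlikely when clonal mutations usually dominate lung cancer panel counts.

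We should therefore expect the measured ratio to track the true ratio for the panel's genes closely within each histology, with any purity bias small and probably upward.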